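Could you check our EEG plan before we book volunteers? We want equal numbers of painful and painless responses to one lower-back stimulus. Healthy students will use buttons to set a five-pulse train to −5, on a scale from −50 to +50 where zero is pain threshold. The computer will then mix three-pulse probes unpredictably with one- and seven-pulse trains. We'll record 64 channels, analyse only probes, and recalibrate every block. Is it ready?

Most people would worry that stimulus artefacts will differ between painful and painless trials, but you are comparing the same train within each block. I am more concerned that people choose the level while in charge, and then judge it when they aren't. A sensation that you command and anticipate probably hurts less than one imposed on you, and painful events in between may sensitize you further. Nobody has separated those explanations here.

Your buttons provide the control, your computer removes it, and the seven-pulse trains add the intervening pain. The probes are therefore likely to land above threshold, leaving too few painless trials for a clean average.

So it isn't ready yet. A self-set current can hurt enough at test to outweigh both the −5 target and the cut from five pulses to three. In conditioning tasks built this way, expect roughly three quarters of probes to hurt, though the evidence is limited. Recalibrating doesn't remove the bias, and ratings can climb even as people choose higher currents.

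Pilot the real sequence and count the probes rated above zero, aiming for about half. If there are too many, try two pulses or a target of −10. Neither is tested, so pilot again and confirm that seven pulses still hurt. Keep recalibrating, but log current, mean rating and proportion painful for every block.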